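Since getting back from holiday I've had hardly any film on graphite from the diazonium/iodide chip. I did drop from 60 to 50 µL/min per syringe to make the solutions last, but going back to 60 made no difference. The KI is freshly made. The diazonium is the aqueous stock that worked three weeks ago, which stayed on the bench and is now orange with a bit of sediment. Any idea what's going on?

Your diazonium stock has almost certainly decomposed. In water at room temperature, especially in the light, diazonium salts turn into phenols and coloured azo products, which explains the orange colour and sediment. Three weeks is ample for that, and you've already ruled out the flow rate.

For the next run, I would do the following:

1. Retire the stock, since filtering or acidifying won't restore it. Keep it wet and dispose of it through your lab's diazonium waste procedure, because dried residues can be hazardous.
2. Replace the diazonium syringe and tubing, and flush the chip with water, a little ethanol or acetonitrile if compatible, and water again. Check the junction for sediment, which could restrict one feed.
3. Dissolve fresh salt just before use, at your usual concentration. Keep it cold and wrapped in foil until loading, and use it within a few hours. A ten-minute run at 60 µL/min needs only 0.6 mL plus priming, so small batches will do.
4. Run freshly cleaved graphite at your original 60 µL/min per syringe, so that you can compare directly with your earlier films.

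For a quick check before using a substrate, add a drop of the new solution to a little alkaline 2-naphthol. Active diazonium gives an immediate, strong orange or red dye. The old stock should give little change beyond its colour in alkali alone.

If the fresh solution also fails that test, suspect the solid, particularly if it has darkened or was left warm or damp, and try another batch. If it passes but you still get no film, check delivery by running each feed into a weighed vial, then put a drop of freshly mixed reagents directly on graphite. A film there points to the chip, while no film points to the solutions or surface.

From now on, store the solid dry, dark and cold as the supplier directs, and make up the solution on the day.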